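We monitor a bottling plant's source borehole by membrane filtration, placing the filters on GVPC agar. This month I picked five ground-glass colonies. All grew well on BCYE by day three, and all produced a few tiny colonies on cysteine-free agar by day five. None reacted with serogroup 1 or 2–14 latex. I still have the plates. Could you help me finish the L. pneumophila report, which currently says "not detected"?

Change it to "presumptive L. pneumophila, identification pending." Some environmental L. pneumophila grow weakly without cysteine and also miss both latex reagents, so your two tests can wrongly reject the same isolate. Repeating the subculture will not decide it, because that growth can persist.

1. Run each isolate by MALDI-MS in duplicate, requiring at least one L. pneumophila score above 2.00. "No identification" is inconclusive.
2. Alternatively, test a heat-lysed colony suspension by L. pneumophila-specific mip qPCR. Seek agreement between both methods if the count would exceed your action level.
3. Confirm the species if either method identifies it, and note the atypical reactions. If your prescribed plate method requires cysteine dependence, report that result beside the identification.
4. If these five fail to confirm, examine any remaining suspect colonies before closing the sample. Without access to either method, leave it presumptive.

This behavior is known from limited groundwater work with Legiolert trays, so its frequency on filter plates is uncertain. You are relying on the same two tests, however, and identifying your colonies will show whether they misled you.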